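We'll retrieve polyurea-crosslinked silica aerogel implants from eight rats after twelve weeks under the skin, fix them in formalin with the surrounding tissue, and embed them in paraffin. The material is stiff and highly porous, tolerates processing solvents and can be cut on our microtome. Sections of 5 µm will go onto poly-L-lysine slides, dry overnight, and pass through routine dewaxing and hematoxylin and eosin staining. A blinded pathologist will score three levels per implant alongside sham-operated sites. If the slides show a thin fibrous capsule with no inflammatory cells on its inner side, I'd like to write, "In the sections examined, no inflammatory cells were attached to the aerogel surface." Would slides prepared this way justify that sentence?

Let's picture the slide you're hoping for. If the surface really is free of inflammatory cells, you'd see a thin capsule, a clean inner edge and then aerogel with nothing on it. Now, could an implant that did carry attached cells give you a similar picture?

Sampling could miss them, but your sentence is limited to the sections examined, so that's covered. Blinding handles the scorer's expectations, and the shams show what surgery alone does. The material tolerates the solvents and can be cut, so I wouldn't expect it to dissolve or to be missing from the ribbon.

But getting it into the ribbon doesn't mean it stays on the slide. Poly-L-lysine holds tissue through electrostatic contact over a broad, compliant surface. A 5 µm slice of stiff, highly porous aerogel has little solid touching the glass and won't readily flatten against it. At first the wax holds everything together. Once that is removed, the aerogel could lift or break away during the solvent changes and washes, while the collagenous capsule stays put. Overnight drying helps adhesion, but nothing you've described shows that it is enough for this material.

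And if the aerogel leaves, what goes with it? The cells most likely to be lost are those gripping its surface or lodged in it, especially if shrinkage has already opened a gap between implant and capsule. You'd then have a thin capsule with a clean inner side around an empty space, which is just the appearance you plan to interpret. Because aerogel may stain faintly, its absence could even be overlooked. All three levels in all eight rats could share that artefact, and the shams have no implant to reveal it.

So those slides could support a statement about the capsule, but a clean inner side alone wouldn't justify your sentence about the aerogel. Before cutting the whole series, I'd photograph a few sections while still in wax and again after staining, to see whether the implant edge survives in place. Then have the pathologist score attachment only where aerogel and its interface are visibly retained. Wherever they aren't, write, "No inflammatory cells were seen on the inner aspect of the capsule; the aerogel surface could not be assessed."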